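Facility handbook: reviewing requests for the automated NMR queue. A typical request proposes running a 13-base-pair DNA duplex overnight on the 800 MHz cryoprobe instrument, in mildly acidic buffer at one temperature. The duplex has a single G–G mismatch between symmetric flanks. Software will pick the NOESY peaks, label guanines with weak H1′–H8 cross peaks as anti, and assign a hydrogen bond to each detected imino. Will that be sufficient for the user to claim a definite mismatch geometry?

A cross peak can be faint because its protons are far apart or because its lines are broad, and a list of peak heights cannot tell these apart. The plan is therefore insufficient as written. At pH 5.4, this kind of mismatch can give broad aromatic and NOESY peaks and two upfield iminos. The probable source is a Hoogsteen pair alternating between syn–anti and anti–syn, with one imino bonded and one exposed. Amend the request as follows.

1. Inspect the mismatch H8 and H1′ lines before automatic classification. This matters most, because a weak NOE indicates mainly anti only when those peaks are sharp and at full intensity.
2. Turn off automatic hydrogen bonds at the mismatch, since an imino can be detectable without being bonded.
3. Queue imino and aromatic spectra at several temperatures, all well below melting so that they describe the intact duplex.
4. Run a short-mixing NOESY where H8 is sharpest. If broad peaks narrow or split and uncover an H1′–H8 NOE clearly above those of Watson–Crick guanines, exchange was concealing a syn base.
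5. If the lines stay broad, the geometry is still open. First try replacing one mismatched guanine with N1-methylguanosine to hold one orientation. Use 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA at pH 5.4, and look for the downfield C8 shift that marks syn.
6. Compare imino spectra of both duplexes in that buffer at 10°C, because the methyl could itself impose syn. The substituted base loses its imino simply because the methyl replaces that proton. Nearly unchanged remaining peaks support trapping of an existing state, whereas widespread changes mean the analogue may not represent the original.

Approve anti–anti when both guanines have sharp peaks, weak NOEs and anti-range C8 shifts. For broad peaks with two upfield iminos, remove the anti labels and test an exchanging Hoogsteen pair first.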